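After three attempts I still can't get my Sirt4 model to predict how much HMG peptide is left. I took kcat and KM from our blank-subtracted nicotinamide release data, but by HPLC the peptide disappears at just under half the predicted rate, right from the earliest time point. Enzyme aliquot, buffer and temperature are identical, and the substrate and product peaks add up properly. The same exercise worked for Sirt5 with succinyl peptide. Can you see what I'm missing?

Most likely Sirt4 releases more nicotinamide than it makes deacylated peptide, while your model assumes one for one. Nicotinamide leaves before the acyl group is removed, and HMG peptide can stimulate Sirt4 to hydrolyse NAD+ while staying acylated. No peptide-free blank catches that. Coupling depends on the enzyme and substrate pair, so your Sirt5 success needn't carry over. Your peaks balance and the gap is there from the start, which argues against peptide loss, enzyme decay or product inhibition.

Check your blank too. If it lacked enzyme or NAD+, it also missed background hydrolysis by Sirt4 or a contaminant, which can rival Sirt4's slow deacylation. Subtract an enzyme plus NAD+ blank.

To confirm, measure nicotinamide and peptide product from the same reaction by HPLC, against standards, at four or five early times. Run no-enzyme, no-peptide and unacylated-peptide controls alongside, plus acetyl peptide, which should give about one to one. If the excess needs HMG peptide, it's uncoupling. If the peptide-free rate accounts for the gap, it's background hydrolysis, and a catalytic histidine mutant prepared identically will show whether Sirt4 is responsible. If the HMG ratio is one to one, check the original assay's nicotinamide calibration and whether both experiments used the same NAD+ concentration and peptide stock.

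For predicting peptide remaining, multiply your kcat by f = deacylated peptide formed / blank-corrected nicotinamide released. Your data suggest about 0.45, but f may vary with sequence and conditions, so check that it holds over time and across your peptide and NAD+ concentrations. Otherwise, refit kcat and KM from HPLC product formation.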